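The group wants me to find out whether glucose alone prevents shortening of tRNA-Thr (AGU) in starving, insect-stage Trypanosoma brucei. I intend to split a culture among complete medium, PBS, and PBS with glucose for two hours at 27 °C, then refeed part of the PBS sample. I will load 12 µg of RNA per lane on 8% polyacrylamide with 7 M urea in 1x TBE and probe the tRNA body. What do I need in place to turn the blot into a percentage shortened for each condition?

Above all, I need to know which band is which. It would be natural to take the faster of two close bands as the shortened one. In this system, however, tRNA-Thr without its 3′ CCA tail runs above the intact form, even though it has three fewer nucleotides. The slowing probably results from the loss of the tail itself. With the labels swapped, I could mistake protection by glucose for extra trimming.

I will start by treating RNA from every condition with mild alkali to remove attached amino acids. If the extra band is still there afterwards, I can rule out charged tRNA.

Next comes the decisive step. I will divide the fed and starved samples in two, and ligate an adapter to one portion of each, using a splint that pairs only with a complete CCA end. On a blot probed for the body, whichever band moves up after ligation has the tail. I expect that to be the lower one. A partial or confusing shift will send me to check ligation efficiency and to cut out both bands for sequencing.

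I will then reprobe for the leader and trailer, so that I do not count a precursor as trimmed tRNA.

With the identities settled, I will run all four conditions side by side without ligation. The upper band should be present in PBS and vanish quickly on refeeding. That is a useful control, but timing does not tell me what end a band has, and neither would CCA counts from bulk sequencing.

Finally, I will calculate 100 × trimmed/(trimmed + intact) for each lane, ignoring tRNA halves. If the ligation goes as expected, I will use the upper band as the numerator, and conclude that glucose protects only if that percentage is reproducibly lower than in PBS alone.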